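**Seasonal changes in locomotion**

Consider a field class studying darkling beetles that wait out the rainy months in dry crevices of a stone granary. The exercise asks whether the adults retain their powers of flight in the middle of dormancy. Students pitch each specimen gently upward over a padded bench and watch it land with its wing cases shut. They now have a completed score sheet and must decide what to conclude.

A fall does not show inability, because dormant darkling beetles capable of flight may simply disregard a toss. Use their drive to find dryness instead. Half cover an earthen tile with water in a tray, leaving a wet platform that touches no wall. Add about 20 randomly selected beetles. They now have cause to escape and need their wings to do it. Count those flying off within a fixed period, noting water entries separately. Takeoff proves ability, whereas staying leaves the question open. Evidence across species is lacking, so try the arrangement on dormant specimens beforehand.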